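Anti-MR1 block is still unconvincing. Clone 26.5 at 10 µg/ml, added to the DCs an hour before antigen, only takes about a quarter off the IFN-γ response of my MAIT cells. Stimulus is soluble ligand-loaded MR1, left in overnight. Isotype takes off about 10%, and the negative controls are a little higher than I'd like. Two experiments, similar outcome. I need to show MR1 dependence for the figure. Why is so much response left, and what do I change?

I suspect excess soluble MR1 is saturating the response, which hides blocking. DCs can respond half-maximally to 1 pM MR1/5-OP-RU or less. If your negatives contain MR1/6-FP tetramer, that fits too, as it can stimulate at high doses with DCs, for unclear reasons. Alternatively, endotoxin in E. coli-derived MR1 can make DCs release cytokines that activate MAITs independently of MR1.

Next time, titrate your stimulus and matched MR1/6-FP on DCs to well below 0.1 pM. Choose a roughly half-maximal dose where 6-FP matches no-antigen wells. Pulse the DCs for two to four hours, wash, then add MAITs, keeping 26.5 or isotype at 20 µg/ml throughout. Use the same timing for the titration, keep both negatives and include an IL-12/IL-18 neutralisation arm.

If 6-FP still stimulates and neutralisation removes that response, test for endotoxin and clean up or replace the prep. If 6-FP is now at baseline and blocking improves, it was probably antigen excess.

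Should blocking remain partial, try plate-bound monomer without DCs, or your soluble MR1 alongside synthetic 5-OP-RU on wild-type versus MR1-knockout THP-1 cells, which need higher doses.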